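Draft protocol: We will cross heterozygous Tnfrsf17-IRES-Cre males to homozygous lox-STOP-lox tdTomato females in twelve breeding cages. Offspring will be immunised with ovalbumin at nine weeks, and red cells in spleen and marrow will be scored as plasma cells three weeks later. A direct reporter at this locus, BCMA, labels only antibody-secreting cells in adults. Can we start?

Comments: The scoring equates one signal with one cell type, under conditions broader than those that justified it. Whatever else can generate the signal will then be added to the total. Plumbing surveys suffer from this when other bacteria colour Legiolert culture wells and create an apparent Legionella hot spot.

Your evidence concerns present expression in adults, whereas Cre records expression in any ancestor of a cell. Unrelated lineages could therefore be scored as an enormous plasma-cell response.

With this driver, expect the whole mouse to be red. The probable cause is a short burst of Tnfrsf17 transcription in 4- to 8-cell embryos, which the adult reporter cannot reveal. Please revise as follows.

1. Use the direct reporter for counting, and confirm that its fluorescent cells are CD138+TACI+.
2. Before choosing any Cre alternative, inspect oocytes, zygotes, each cleavage stage, morulae, blastocysts and early post-implantation embryos separately.
3. If you need permanent labelling, consider inducing CreERT2 in adults, with uninduced controls.
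4. Before filling twelve cages with any Cre cross, compare blood and non-lymphoid tissue from its first litter with Cre-negative reporter littermates.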